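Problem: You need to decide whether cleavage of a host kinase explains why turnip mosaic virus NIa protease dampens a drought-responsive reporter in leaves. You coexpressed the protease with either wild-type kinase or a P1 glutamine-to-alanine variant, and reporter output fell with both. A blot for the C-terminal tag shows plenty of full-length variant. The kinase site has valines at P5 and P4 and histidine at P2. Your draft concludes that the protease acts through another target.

That conclusion holds only if the variant escapes cleavage, which the blot has not established. Its new alanine could provide P1′ for a cut one residue upstream, anchored by the P5 valine. Full-length protein can survive partial cleavage, and the one fragment you can detect may be unstable. Settle this before interpreting the reporter.

1. Write down the variant's residues from about P8 to P3′.
2. Renumber them for cuts one and two residues to either side. One step upstream, old P5 is P4, old P2 is P1, and old P1 is P1′.
3. Flag each shifted register with valine at P4 and alanine, serine, glycine or threonine at P1′. Glutamine need not be present. A favored P6, such as asparagine, or a basic P2 strengthens the concern.
4. Your upstream register fits, so replace both P2 and P1 with alanine. Rescan for any register the extra alanine creates. A single substitution would have been a reasonable start had nothing been flagged.
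5. Tag the wild-type, single and double proteins at both ends, and test them together against active and inactive protease. Run separately expressed fragments as size markers.
6. Call a protein resistant only when neither tag reveals cleavage products. Locating a residual cut takes mass spectrometry or terminal sequencing, since a one-residue difference is invisible on gels.
7. Confirm that the resistant kinase still supports reporter activity with inactive protease, then repeat the reporter experiment with active protease.

If resistance restores output, kinase cleavage probably contributes to the suppression. If a functional, verified resistant kinase leaves suppression unchanged, another target becomes a fair interpretation.

The shifted cut is an inference, and experience with the double substitution is confined to one ectopically expressed protein. Rely on your own fragment test, and repeat it if you change proteases.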